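A leaf making the bacterial defence enzyme ThsA can die from a mutation meant to keep the enzyme quiet. Substitutions intended to stop its sensor detecting a signal can switch it on, possibly because the sensor also restrains it. A residue changed for one purpose may have been serving several.

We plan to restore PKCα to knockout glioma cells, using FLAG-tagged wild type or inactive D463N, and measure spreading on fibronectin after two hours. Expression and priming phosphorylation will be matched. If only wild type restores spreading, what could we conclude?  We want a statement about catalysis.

Like the sensor mutant, D463N is trusted to change one property. Here an extra defect would be harder to spot, since failed rescue is expected, and catalysis would get undeserved credit.

Conclude only that D463N fails to rescue. Although primed, it binds ATP over 1,000-fold more weakly than wild type and can behave abnormally in cells, whereas equally inactive D463H, weakened about 100-fold, can mimic or exaggerate wild type. Results differ between labs, so check in your line:

1. Titrate ATP against wild type and both mutants to measure affinity.
2. Compare their degradation after 0, 4 and 24 hours of 500 nM PMA.
3. Repeat the rescue with all three and empty vector, at matched, endogenous levels.
4. Favour a catalytic requirement only if both mutants fail, including one regulated nearly normally.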